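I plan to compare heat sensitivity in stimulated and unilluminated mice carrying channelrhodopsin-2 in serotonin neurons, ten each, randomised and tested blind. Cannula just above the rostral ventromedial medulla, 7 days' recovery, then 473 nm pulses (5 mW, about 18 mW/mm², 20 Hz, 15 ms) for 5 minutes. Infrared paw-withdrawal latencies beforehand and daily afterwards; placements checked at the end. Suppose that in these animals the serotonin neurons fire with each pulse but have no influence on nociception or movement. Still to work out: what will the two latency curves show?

Only one group receives light, so anything the light does to the tissue by itself would look like an effect of stimulation. Blue light is absorbed in the brain, and enough warming can alter firing in a region that controls pain. Is this dose enough?

Pulses of 15 ms at 20 Hz leave the laser on for 30% of the time, so 5 mW averages 1.5 mW. At this modest irradiance, that should warm the tissue near the tip by roughly a few tenths of a degree at most, which is within the normal fluctuation of mouse brain temperature. The extra heat will disperse within seconds to a minute or so of switching off. To affect latencies a day or more later, the light would have to injure tissue or cause lasting plasticity, and five minutes at this power is very unlikely to do either. Any slight change in firing during illumination will be long over by testing.

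That leaves the serotonin neurons, which by assumption fire without affecting nociception or movement. Surgery, recovery and repeated testing are common to both groups, while randomisation and blinding guard against systematic differences in allocation and scoring.

The two curves should therefore start at about the same latency and overlap throughout follow-up, staying close to baseline. The absolute value will depend on the infrared intensity, which is commonly set to give about 10 seconds. There may be some shared drift as the mice become used to testing, and with ten per group the means will separate a little or cross on individual days by chance. A repeated-measures analysis, with the mouse as the unit, is expected to show no group effect and no group-by-day interaction.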